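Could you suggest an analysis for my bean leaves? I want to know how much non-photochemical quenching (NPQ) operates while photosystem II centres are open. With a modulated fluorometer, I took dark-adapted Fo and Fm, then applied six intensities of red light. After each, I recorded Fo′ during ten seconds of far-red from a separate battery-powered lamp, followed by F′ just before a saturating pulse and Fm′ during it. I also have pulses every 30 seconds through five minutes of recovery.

Compare Fo with Fo′ in the ordinary way, with no far-red correction. That correction is needed when a fluorometer's built-in far-red source raises its measuring-light intensity, inflating Fo′ and hiding quenching. Your lamp shares neither power nor circuitry with the fluorometer, so that cause is absent. Your red actinic light also avoids chloroplast movement.

1. Subtract a constant photosystem I signal from every reading. Its size depends on your detection band, so measure it or repeat the analysis with several values around 30% of Fo. Leaving it in makes quenching look too weak.

2. For each light step, calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo. The final factor matters most for your data, since without it the answer for a healthy leaf is at least fivefold too small. Use the Fo′ you recorded, because deriving it from Fm′ assumes that open and closed centres are quenched equally.

3. Calculate NPQclosed = Fm/Fm′ − 1 and take the ratio NPQopen/NPQclosed.

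4. Some quenching can relax while centres reopen, so check the ratio by regressing Fm/F′ − 1 on NPQclosed. Each F′ comes less than a second before its Fm′, so relaxation cannot account for a lower open value. The slope should agree with your ratio, and the intercept should lie near Fm/Fo − 1. Include only points with centres almost fully and equally open, which rules out any taken under the red light.

5. Repeat that fit with the recovery pulses. Keep each leaf separate, as photoinhibition and state transitions can move the intercept.

A ratio of roughly two thirds would be plausible, but it varies with the plant's quenching capacity and cannot serve as a conversion factor. Report your own value, bearing in mind that the molecular reason for the difference is unsettled.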